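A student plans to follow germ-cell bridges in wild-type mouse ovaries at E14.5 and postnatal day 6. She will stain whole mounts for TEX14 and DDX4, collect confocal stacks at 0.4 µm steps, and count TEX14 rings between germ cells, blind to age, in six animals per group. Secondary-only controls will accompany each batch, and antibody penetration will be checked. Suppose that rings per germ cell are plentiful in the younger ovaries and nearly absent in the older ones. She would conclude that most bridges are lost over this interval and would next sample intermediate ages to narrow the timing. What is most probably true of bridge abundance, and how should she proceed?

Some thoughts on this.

The count measures TEX14 rings, so I first ask whether a ring reports a bridge equally well at both ages. Bridges could in principle persist after losing TEX14, and secondary-only controls would not reveal that. But the anatomy gives an independent expectation. At E14.5, germ cells sit in interconnected cysts, whereas by postnatal day 6 most surviving oocytes are individually enclosed by granulosa cells. That leaves little opportunity for a large hidden population of bridges between them.

The older ovary is also bigger and denser, which could make rings harder to detect. Her penetration check addresses the main concern, and steps of 0.4 µm should adequately sample structures around a micrometre across. Blind counting in six animals per group makes it unlikely that scoring bias or one poor specimen would produce so large a contrast.

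What about the denominator? Many germ cells die over this interval, and the survivors enlarge. Counting through stacks avoids much of the size bias of single sections, while fewer germ cells would, if anything, make the fall in total bridges greater than the fall per cell. Death of connected cells and separation of living ones could both contribute, but her conclusion does not claim a mechanism. Counting only rings between DDX4-positive cells also limits confusion with detached remnants.

I think it very likely that bridges really are abundant at E14.5 and mostly gone by day 6, in keeping with cyst fragmentation and follicle formation. She should proceed to intermediate ages as planned. E16.5, E18.5, birth, and days 2 and 4 would be a sensible series, since the decline may begin well before birth.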